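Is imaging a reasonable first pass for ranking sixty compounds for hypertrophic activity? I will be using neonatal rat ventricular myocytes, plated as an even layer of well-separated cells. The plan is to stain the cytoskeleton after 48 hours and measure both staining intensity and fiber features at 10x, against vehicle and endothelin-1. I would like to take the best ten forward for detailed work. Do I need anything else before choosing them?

Yes, imaging is reasonable here, and you can choose your ten from it.

The time to worry about this design is when the cells are two-dimensional human stem cell-derived cardiomyocytes. There, low-magnification morphology and proBNP-positive counts can miss compounds that raise NPPA or NPPB some two- to fivefold, even with a good endothelin-1 response. Those screens need qPCR of both genes before anything is declared inactive.

You are using neonatal rat myocytes. In these cells, cytoskeletal intensity and fiber measurements, taken together, broadly follow the hypertrophic transcripts. Clumping can prevent the fiber analysis, but an even layer of separate cells is just what that analysis needs. Broad agreement is enough for a first-pass shortlist.

Keep staining and exposure settings constant, express each measurement relative to vehicle on the same plate, and confirm that endothelin-1 responds. Repeat with independent cell isolations. Then read intensity and fibers together, and take forward the ten compounds with the clearest reproducible changes.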